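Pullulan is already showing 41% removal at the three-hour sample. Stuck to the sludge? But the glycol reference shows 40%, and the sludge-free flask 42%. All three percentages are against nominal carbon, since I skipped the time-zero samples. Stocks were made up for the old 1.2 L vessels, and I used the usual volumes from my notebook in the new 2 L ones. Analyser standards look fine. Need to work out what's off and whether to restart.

It's almost certainly dilution: 1.2 L doses in 2 L give 60% of nominal, or 40% apparent removal. The matching sludge-free flask argues against sorption. Confirm by multiplying stock concentration by volume added and dividing by the actual fill.

You probably needn't restart:

- Use the blank-corrected three-hour DOC as your baseline, as OECD 302B does, and record the missing time zero.
- Check the real starting DOC. For Zahn-Wellens, it should be 50 to 400 mg/L.
- Check whether sludge and mineral stocks were underdosed too. You want 0.2 to 1.0 g/L solids, at 2.5 to 4 times the DOC.

Restart if you're outside those ranges or your protocol fixes the concentration, using 1.67 times the old volumes and taking time-zero samples.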